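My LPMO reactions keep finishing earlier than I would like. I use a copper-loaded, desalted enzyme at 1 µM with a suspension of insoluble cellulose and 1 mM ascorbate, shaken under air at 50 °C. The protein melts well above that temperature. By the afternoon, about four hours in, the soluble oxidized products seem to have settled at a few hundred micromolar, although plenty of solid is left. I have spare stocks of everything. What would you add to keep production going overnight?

Most people would reach for more ascorbate, usually with fresh enzyme for good measure, because ascorbate oxidizes in warm, aerated buffer. Yet enough reducing power can survive four such hours to support another round. The enzyme may be what has gone, since a high melting temperature does not protect it from oxidative self-damage. Ascorbate cannot revive it, and adding ascorbate with the replacement enzyme can give less product than the replacement would make alone. Excess hydrogen peroxide is the likely reason.

I would therefore try enzyme only, with controls alongside it.

First, make sure production has stopped by comparing two time points, such as two and four hours.

Second, divide the product concentration by your initial 1,000 µM ascorbate. One cleavage uses roughly one ascorbate, so a result near one points to depletion, whereas 0.2–0.5 means some could remain. Treat this as a hint. Side reactions also use reductant, and your assay misses oxidized sites on the solid, which can be a large share for enzymes lacking a cellulose-binding module.

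Third, distribute the stalled mixture, liquid and solids together, among five tubes. Leave one as it is. To the others add enzyme only, ascorbate only, enzyme and ascorbate, or cellulose and ascorbate, each at the dose you began with.

Fourth, incubate for about 20 hours as before. Filter, digest the soluble material with an endoglucanase, and determine oxidized dimers and trimers by chromatography.

Finally, adjust for the added volumes and calculate each tube's increase over the unsupplemented one. A restart with enzyme only, and none in the tubes given no enzyme, identifies inactivation. Then compare the two enzyme tubes, and leave ascorbate out of future top-ups unless it improved the yield.

This behavior is documented for very few enzymes, and the peroxide explanation is inferred, so let your own tubes decide. Repeat the exercise at the next stall, when the reductant may really be spent.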